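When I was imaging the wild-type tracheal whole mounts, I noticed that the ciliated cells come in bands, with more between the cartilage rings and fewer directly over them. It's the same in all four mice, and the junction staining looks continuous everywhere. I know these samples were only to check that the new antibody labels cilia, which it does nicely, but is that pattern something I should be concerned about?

No, that's the normal pattern in mouse trachea. Ciliated cells tend to be more abundant between the cartilage rings and sparser over them, where nonciliated cells, mostly club cells, take up more of the surface. Seeing it in all four mice, in register with the rings and with continuous junctions, is just what you'd expect of intact epithelium. Handling damage would usually leave irregular patches or streaks with broken junctions.

Your antibody has passed its check, so you can move on to the real samples. The banding only matters if you later compare ciliation between groups, when a few habits will keep it from skewing your numbers:

- Image the same level and side of the trachea in every mouse, and treat the dorsal membranous wall separately because it has no rings.
- Tile across several rings and the gaps between them, or score the two zones separately, since a single high-power field can land entirely within one band.
- Use your junction stain to express ciliated cells as a fraction of all surface cells, then average per mouse.

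It's also worth saving a low-magnification overview with the rings visible, so you can place each close-up afterward. These four samples will make a handy wild-type reference.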